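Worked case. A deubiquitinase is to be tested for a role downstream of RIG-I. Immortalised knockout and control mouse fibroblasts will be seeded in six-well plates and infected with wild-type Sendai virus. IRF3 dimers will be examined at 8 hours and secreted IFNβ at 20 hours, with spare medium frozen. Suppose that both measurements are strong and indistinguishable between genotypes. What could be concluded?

The two measurements look like independent confirmation, but they share a trigger and lie along the same arm of a branching pathway. Measurements related in this way can share a blind spot. They say little about other arms, or about components needed only under other triggers.

In this case NF-κB and IRF7 go unexamined. NF-κB can fail while interferon holds up, and IRF3 can dimerise normally even when interferon falls. The trigger matters too: losing TRAF6 spares the interferon response to wild-type Sendai but reduces the response to strains defective in C or V. Antagonism by these proteins may explain this, although the evidence is limited to that one adaptor. Declaring the enzyme irrelevant could thus discard a real contributor.

The defensible conclusion is that IFNβ secretion and IRF3 dimerisation were unchanged with this virus, dose and timing, and that a role downstream of RIG-I remains open. To go further, first assay the frozen medium for IL-6, confirming any shortfall by NF-κB DNA binding. Next compare wild-type virus with established C- or V-deficient strains, Newcastle disease virus and transfected in vitro-transcribed double-stranded RNA. Cover IRF7 by following non-α4 IFNα transcripts from early times, together with secreted IFNα. Defects with several stimuli, corrected by restoring the enzyme, would support a contribution despite the original negative.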